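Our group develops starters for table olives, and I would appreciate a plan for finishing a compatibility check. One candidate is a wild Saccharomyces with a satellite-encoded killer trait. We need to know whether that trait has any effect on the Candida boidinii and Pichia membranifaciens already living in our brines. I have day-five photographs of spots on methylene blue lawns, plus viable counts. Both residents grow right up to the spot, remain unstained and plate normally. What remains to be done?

Data like yours arise whenever lawn cells keep dividing and stay alive. They fill the space around the spot, keep the dye colorless and form colonies. That happens in an indifferent yeast, but also in one that will later form a raised white halo with many elongated cells. Your measurements cannot distinguish the two, so plan a longer run that includes cell shape.

Begin by making a comparison strain. Grow the starter on rich medium with about 5 µM cycloheximide, and select a derivative that has lost both its satellite double-stranded RNA and its activity against a sensitive lawn. Spot parent and derivative on each resident, in about ten independent replicates.

Take your usual day-five reading, and then return the plates to incubation. This is the step you can least afford to skip. At each later inspection, score pale or raised rings separately, however much they resemble vigorous lawn. Let an established halo-forming pair define the endpoint if you can obtain one. If not, start with readings two days apart for two weeks, a schedule that has not been validated.

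At the end, collect lawn into buffered saline from the ring, or from the parent's margin if no ring forms. Collect from beside the derivative and from a distant patch too. Choose one rule for calling a cell elongated, apply it in a counting chamber, and divide elongated by normal cells.

Bring those suspensions to 1,000 cells/mL and plate 100 µL. After three days, calculate relative viability as ring colonies over distant colonies. Compare shape and viability separately, with Welch's t-test if variances are unequal.

A halo confined to the parent points to the killer satellite, though it does not prove that toxin alone is sufficient. A halo at both spots could reflect nitrogen depletion, carbon source or temperature. Evidence for these halos rests on a single target strain, so your residents may show none.

State the outcomes for inhibition, death and shape individually. Conclude "no response detected" only if all remain negative late and your controls worked.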